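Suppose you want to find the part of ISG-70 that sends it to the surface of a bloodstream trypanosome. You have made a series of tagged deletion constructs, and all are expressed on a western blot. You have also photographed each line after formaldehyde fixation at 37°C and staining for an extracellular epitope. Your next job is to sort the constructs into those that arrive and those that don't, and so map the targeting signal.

Before you draw that map, ask what a dark cell means. Even correctly delivered ISG-70 can be invisible after warm fixation. We think formaldehyde stitches the moving VSG molecules together above it, and Triton cannot undo the stitching. You could mistake blocked access for failed delivery.

So start again, and cool the cells first. Add five volumes of ice-cold buffer with glucose, wash at 4°C, then fix for ten minutes at 0°C in 3% paraformaldehyde. The evidence is only qualitative, so verify that your full-length construct stains before scoring any deletion.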